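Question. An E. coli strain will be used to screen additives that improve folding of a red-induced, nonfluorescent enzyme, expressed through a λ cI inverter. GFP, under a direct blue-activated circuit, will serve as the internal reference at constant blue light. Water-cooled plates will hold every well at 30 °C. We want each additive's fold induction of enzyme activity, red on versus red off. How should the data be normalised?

Model answer. Heating by the lamps is the obvious concern, but the wells are held at one temperature.

More important is that the reference shares a cell with a regulator whose level changes between the samples being compared. An inverting switch holds its output down by making plenty of repressor, so the uninduced sample need not be an undisturbed baseline.

Here the red-off wells contain the most cI. If GFP is depressed there, their activity-to-GFP ratio will be inflated, and fold induction will be underestimated.

A cI inverter can indeed lower a circuit with no designed cI target while its own output is off, the reverse of the burden prediction. The mechanism is unknown, and a costly enzyme could outweigh the effect, so validate the reference before dividing by it. Measure background-corrected GFP per OD with red on and off at the working blue intensity. Repeat with an inverter-free red circuit, remembering that its light response is reversed and its load isn't matched. A red-off dip confined to the inverter strain implicates the inverter. If GFP shifts with red, normalise activity to OD instead.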